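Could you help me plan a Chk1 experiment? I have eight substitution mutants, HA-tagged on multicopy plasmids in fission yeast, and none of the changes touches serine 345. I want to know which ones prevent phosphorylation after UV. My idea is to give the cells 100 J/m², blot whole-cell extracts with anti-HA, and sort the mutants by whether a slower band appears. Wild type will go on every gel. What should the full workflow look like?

Your blot can identify the positives, but the negatives need a second assay. A multicopy mutant can be phosphorylated after UV and show no shift in whole-cell extract, as D469G does. Wild type shifting on the same gel does not protect you from that mistake.

1. Run your planned blot with an untreated partner for every sample. Accept each clear damage-induced shift. Those mutants need no further test, which saves a good deal of antibody.

2. Grow the remaining mutants alongside wild type and nonphosphorylatable S345A. Scale up to obtain 10 mg of protein from untreated cells and another 10 mg from cells given 100 J/m². This is the main change to your plan, because you will be concentrating Chk1 from far more extract than a lane can hold.

3. Prepare the extracts with phosphatase inhibitors to preserve the modification.

4. Combine 10 mg of protein with 100 µL of F7 anti-HA antibody in 500 µL, and rotate for one hour at 4°C. Add 50 µL of protein A beads and continue for another hour at 4°C.

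5. Wash the beads three times with lysis buffer, then boil them for five minutes in 120 µL of 2× Laemmli buffer.

6. Run two 55 µL portions on 8% gels and transfer. Probe one membrane with SN252-1 for phospho-S345 and the other with Y11 for HA, both at 1:1000.

7. Read the controls first. You need comparable Chk1 recovery, a strong UV response in wild type, and no corresponding band in S345A. Otherwise, repeat the assay.

8. Call a mutant phosphorylated if it reproducibly gives a UV-induced phospho-S345 band, no matter how weak. That corrects the first blot's verdict without explaining why it missed the signal.

9. Remember that this assay covers one site and has a detection limit. Report each remaining blank as "no detectable S345 phosphorylation."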